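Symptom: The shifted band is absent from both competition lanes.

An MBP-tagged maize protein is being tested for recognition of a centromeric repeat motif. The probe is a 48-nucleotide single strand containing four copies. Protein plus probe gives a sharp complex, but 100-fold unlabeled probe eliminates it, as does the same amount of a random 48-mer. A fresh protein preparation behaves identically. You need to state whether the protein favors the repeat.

**Interpretation:** These lanes cannot settle the question. Under saturating probe and limiting protein, residual signal is approximately 1/(1 + x/r). Here x is competitor excess, and r is the competitor's dissociation constant (Kd) relative to the probe's. Random DNA with a tenth of the affinity leaves only 9%, which is easily lost in background. Lowering the dose helps, but cannot reveal whether the protein's real preference is for the strand you left out.

**Remedy:** Compare direct binding across several DNAs. The first step is the one you can least afford to skip.

1. Obtain the probe strand, its complement and their duplex separately, plus scrambled 48-mers of corresponding composition, all biotinylated.
2. Vary the motif count within the 48 nucleotides to find where extra copies stop helping. Do not trust a negative from one copy.
3. Load about 60 response units of each onto surface plasmon resonance surfaces. Run a blank and a twofold protein series covering 50 to 800 nM, with 180 seconds of association and 600 of dissociation. Shift the series as needed to straddle each Kd.
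4. Determine Kd from equilibrium data using R = Rmax × P/(Kd + P), where R is response, Rmax its maximum and P protein concentration. Alternatively, use koff/kon when a simple kinetic model fits. Express selectivity as a ratio of apparent Kd values, given the multiple sites, and assign very weak binders only a lower limit.
5. Verify that MBP alone does not bind and that any available binding-site mutant is impaired. If sensor and gel conflict, make the tightest binder your probe, reduce protein below saturation and add competitor in increments.

**Reporting:** Pending those results, write that the protein binds DNA, also accepts unrelated DNA in excess, and has no established sequence preference yet. Comparable affinities would support nonspecific binding among the sequences tested.

**Limits:** How frequently this symptom masks selectivity is unknown, and differences between assays may reflect buffer or immobilization. Skip the extra work if you claim only DNA binding. Centromere targeting requires evidence from cells.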